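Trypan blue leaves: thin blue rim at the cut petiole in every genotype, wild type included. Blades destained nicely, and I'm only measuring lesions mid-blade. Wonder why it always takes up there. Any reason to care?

No, that's normal and won't affect your measurements. Trypan blue stains cells whose membranes are damaged, and cutting the petiole kills a thin layer of them. The open end also gives the dye an easy way in past the cuticle. Seeing the same rim in wild type, with cleanly destained blades, is just what you'd expect from a good stain.

Carry on as you are, leaving the petiole out of the measured area for every leaf. Hold leaves by the petiole too, since forceps marks on the blade stain for the same reason and can pass for lesions.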